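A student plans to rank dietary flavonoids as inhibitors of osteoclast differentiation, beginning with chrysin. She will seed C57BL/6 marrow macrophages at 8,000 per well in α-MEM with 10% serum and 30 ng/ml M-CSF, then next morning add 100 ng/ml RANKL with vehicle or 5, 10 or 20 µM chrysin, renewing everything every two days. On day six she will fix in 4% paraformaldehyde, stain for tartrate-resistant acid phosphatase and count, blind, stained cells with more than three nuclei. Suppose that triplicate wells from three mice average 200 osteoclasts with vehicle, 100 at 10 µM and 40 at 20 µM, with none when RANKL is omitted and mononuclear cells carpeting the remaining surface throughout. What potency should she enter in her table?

Let's start with what this assay was built around: mouse marrow precursors treated with soluble factors. Our cells fit, but reading a lower count as less differentiation assumes that the additive stays dissolved and leaves enough living precursors to meet and fuse. Does chrysin meet those conditions?

We might worry that it simply kills the cells. To explain losses of 50% and 80%, it would have to thin the precursors substantially, since fusion depends on density. Yet mononuclear cells carpet the remaining surface throughout, even at 20 µM. We can't exclude slightly slower growth, but there are plenty of neighbours to fuse with, so killing is an unlikely explanation.

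Chrysin is also poorly soluble and binds albumin. However, these doses are workable from a DMSO stock in 10% serum, we renew them every two days, and the response deepens from 10 to 20 µM. Binding lowers the free concentration, so we should quote the added dose and keep serum constant across the flavonoids.

We therefore have 50% inhibition at 10 µM and 80% at 20 µM. She should enter an IC50 of about 10 µM for RANKL-induced osteoclast formation, noting that this is the nominal concentration in 10% serum, scored on day six.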